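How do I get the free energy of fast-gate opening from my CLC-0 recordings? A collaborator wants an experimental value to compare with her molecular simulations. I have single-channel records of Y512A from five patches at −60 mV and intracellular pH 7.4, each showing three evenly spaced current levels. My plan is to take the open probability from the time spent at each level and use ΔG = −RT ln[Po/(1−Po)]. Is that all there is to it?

Zero current in a CLC-0 record can mean either that both fast gates are closed or that the shared slow gate is closed. Only the first belongs in your equilibrium. Y512A still inactivates roughly once per second under your conditions, and some of those closures last under 200 ms, blending into the tail of the 10 ms fast closures. If they occupy 10% of the analyzed time, a true Po of 0.6 becomes 0.54, and ΔG shifts from about −1.0 to −0.4 kJ/mol at room temperature. Clean up each record first.

1. View a copy filtered at about 5 Hz to expose slow closures. Idealize a separate copy filtered at about 100 Hz.
2. Plot the number of zero-current dwells exceeding each duration on semilogarithmic axes. Fit the initial straight portion to obtain τ₀.
3. Remove every zero-current event longer than about 5τ₀, roughly 50 ms here, including its whole duration and its entry and exit transitions. This step matters most, and it costs under 1% of true fast closures.
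4. From the remaining times at each level, calculate Po = (T₁/2 + T₂)/(T₀ + T₁ + T₂).
5. With Nᵢⱼ counting transitions from level i to j, calculate the opening rate α = (N₀₁ + N₁₂)/(2T₀ + T₁) and closing rate β = (N₂₁ + N₁₀)/(2T₂ + T₁). Correct for missed events if dwells approach the dead time.
6. Check that occupancies match (1−Po)², 2Po(1−Po) and Po², and that τ₀ ≈ 1/(2α). If N₁₂/T₁ clearly exceeds α, contamination remains.
7. Calculate ΔG for cutoffs from 4τ₀ to 10τ₀, and report its range and the fraction of time excluded.

The cutoff is a convention and cannot remove slow closures as brief as fast ones. If the checks fail, fit a model with explicit inactivated states. If your collaborator can simulate C212S instead, that background will give you much cleaner records.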